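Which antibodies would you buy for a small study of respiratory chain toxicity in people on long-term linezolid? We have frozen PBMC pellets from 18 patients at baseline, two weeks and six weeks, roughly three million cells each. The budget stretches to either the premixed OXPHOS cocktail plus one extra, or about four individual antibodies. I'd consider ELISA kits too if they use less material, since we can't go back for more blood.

I'd buy four individual antibodies. Linezolid inhibits mitochondrial translation, so the money is best spent on complexes IV and I, whose bands can be faint and crowded in the cocktail.

1. MT-CO2 would be my primary readout, because it is mtDNA-encoded and blots reliably.
2. MT-CO1 confirms the effect with a second mitochondrial translation product.
3. NDUFB8 reports on complex I, as it is lost when the mtDNA-encoded subunits are scarce.
4. SDHA provides the mitochondrial reference, because complex II is entirely nuclear-encoded.

Use a total protein stain for loading. The human cocktail plus MT-CO1, probed separately, is the better choice if you also need complexes III and V.

Expect very roughly 50 to 150 µg of protein per pellet, enough for a few lanes at 10 to 15 µg. Optimise everything on volunteer pellets of the same size first. Lyse in about 40 to 50 µL of RIPA with protease inhibitors, measure protein by BCA and freeze single-use aliquots. Warm samples in loading buffer at 37°C, since boiling aggregates MT-CO1. Cutting the membrane lets you read SDHA, MT-CO1 and the two smaller proteins from one lane, provided your pilot separates MT-CO2 from NDUFB8 cleanly.

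Run each patient's three samples together, with a shared reference lysate on every gel, and report the ratio to SDHA as a change from baseline. Fluorescent detection is preferable if you have it. A dividing cell line grown in chloramphenicol for four to six days makes a useful positive control.

I wouldn't start with ELISAs, because they usually measure one complex per kit and may save no material across 54 samples in duplicate. A complex IV activity microplate assay is worthwhile if you need function, but it requires native extraction, so decide before adding RIPA.

Finally, get the matching blood counts and note any red pellets. Platelets contribute mitochondria to PBMC preparations and fall on linezolid, while haemoglobin inflates the protein measurement.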